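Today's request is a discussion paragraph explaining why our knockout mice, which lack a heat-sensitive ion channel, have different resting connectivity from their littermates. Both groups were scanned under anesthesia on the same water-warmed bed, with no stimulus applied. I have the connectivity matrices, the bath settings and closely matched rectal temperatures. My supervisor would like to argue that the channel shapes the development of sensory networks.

Writing that now could mistake a difference in ongoing heat sensation for a difference in wiring. A heated bed makes up the body's entire heat deficit through a little belly skin. With core temperature normal and the back at about 35 °C, that contact can sit in the mid-40s, above nociceptor threshold. Our genotypes might sense it differently, so using the same bed does not cancel the problem.

I need a mouse in the bore with the original bed, coil and bath settings. After its core settles, I will take separate readings over the pipes, under the mid-trunk and chest, and on the back, using fiber-optic probes calibrated in the field. If contact exceeds roughly 39 °C, I will propose rescanning both genotypes in an enclosure near 36 °C with a cooler floor. That would check whether the connectivity difference survives, since an effect of bed heat on fMRI is unproven.

If we cannot measure, my paragraph will say that skin temperature was not recorded, that similar beds can produce ventral hot spots of 40–47 °C, and that this may confound the developmental interpretation.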